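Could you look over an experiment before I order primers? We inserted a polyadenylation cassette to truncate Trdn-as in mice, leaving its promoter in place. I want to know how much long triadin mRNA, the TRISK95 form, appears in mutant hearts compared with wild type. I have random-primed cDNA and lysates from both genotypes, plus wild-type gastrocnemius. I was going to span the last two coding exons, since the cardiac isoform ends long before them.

In mouse heart RNA, the far Trdn exons do not belong solely to the long mRNA. The Trdn-as promoter works in both directions, and its sense product is a non-coding RNA with an unannotated first exon spliced onto those exons. Both your genotypes retain that promoter. Your proposed pair would therefore count both RNAs and probably understate any induction, while giving a clean product of the correct sequence.

Here is what I would do.

First, find the cardiac terminal exon and the Trdn-as promoter, using public heart H3K4me3 or ATAC-seq data. Exon numbers differ among annotations, so work from these features.

Next, look at stranded cardiac RNA-seq for sense reads that begin beside the promoter and join a host exon. Everything from that exon onward is shared. Without suitable data, assume this of all exons past the promoter.

Then make the choice that matters most, and anchor your forward primer on the Trdn 5′ side of the promoter. Use the last sequence the cardiac and skeletal mRNAs have in common, near exon 8, excluding the cardiac-specific end. Put the reverse primer in the first skeletal-specific exons, near 9–10. You could instead use host exons on opposite sides of the promoter, which would show that transcription gets past it. Either product must require splicing, because wild-type Trdn-as extends to exon 8.

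Run your distal pair alongside. For each assay, take Q = E^(gastrocnemius Cq − heart Cq), where E is 2 for perfect doubling. A distal Q well above the upstream Q suggests internal initiation, which a primer in the new exon can confirm. The size of this bias is not established, so the comparison is worth the wells.

Finally, compare genotypes using reference-normalized upstream values, and blot for protein size. Upstream junctions may include TRISK51, so assigning the increase to TRISK95 takes protein evidence, long reads or long-range PCR.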